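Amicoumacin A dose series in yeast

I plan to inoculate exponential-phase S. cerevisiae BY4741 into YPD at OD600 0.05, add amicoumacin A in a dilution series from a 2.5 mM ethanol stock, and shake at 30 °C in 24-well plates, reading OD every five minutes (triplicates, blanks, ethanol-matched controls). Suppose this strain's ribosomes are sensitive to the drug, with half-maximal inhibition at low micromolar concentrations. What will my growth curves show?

Consider what a yeast cell encounters after you dilute it into the well. It has abundant nutrients and starts dividing roughly every 90 minutes, while the drug is still outside. The wall is little obstacle to a molecule this small, but the plasma membrane is a substantial one. Amicoumacin A is polar and carries an amine that will be largely protonated in YPD, increasingly so as the culture acidifies. Passive entry should be slow, and BY4741 has working multidrug pumps, including Pdr5 and Snq2, that may export what enters. Meanwhile, growth continually dilutes the internal drug and supplies new ribosomes.

The external dose may also fall during the hours of shaking, since amicoumacin A can convert in water to much less active forms. That would weaken inhibition further or permit late recovery, although I would expect poor accumulation to matter first.

These barriers need not be absolute to change your result. Your 2.5 mM stock gives only 25 µM at 1% ethanol and 50 µM at 2%, and much higher additions start to slow growth through the solvent itself. If the cytoplasmic concentration is roughly ten to a hundred times below that in the medium, most or all of your usable series will miss the ribosome's sensitive range. Gaps of that size are common for inhibitors in wild-type yeast, although the exact gap here needs measuring.

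I therefore expect curves that largely overlap their ethanol-matched controls, with normal growth at low micromolar doses and at most modest slowing at the top. That would not show that the ribosomes are resistant. Run an efflux-deficient strain, such as a pdr1Δ pdr3Δ mutant, alongside BY4741, ideally also testing a more permeable erg6Δ strain, and use a more concentrated fresh stock if possible. Test the same drug batch in a yeast translation extract. Inhibition there, together with growth inhibition in the sensitised strains, would identify access as the limitation.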